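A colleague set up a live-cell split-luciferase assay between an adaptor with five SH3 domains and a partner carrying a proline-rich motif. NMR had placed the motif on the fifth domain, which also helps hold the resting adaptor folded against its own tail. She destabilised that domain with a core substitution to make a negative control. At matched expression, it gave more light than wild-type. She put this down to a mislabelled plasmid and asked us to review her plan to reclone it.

Sequence the plasmid, but expect that it may be correct. Unfolding the fifth domain could release the tail and expose four related domains. Their combined binding can outweigh the lost site, so wild-type need not mark the top of the assay's range. A single substitution can do this just as a deletion can.

The better negative control lies in the partner. Delete its motif and pair it with both adaptors. If the extra light reflects recognition of that motif, both signals should approach background. Repeat this at least three times, correcting for expression.

Next, test short fragments that cannot fold back, including the fifth domain, each of the other four and a predicted non-binder. Confirm these by pulldown, along with the full-length pair, because a change in shape can also alter how easily the luciferase halves meet. Binding by other domains would indicate additional sites while leaving the NMR assignment intact.

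Opening remains a hypothesis until she tests a separate activating mutation, both alone and combined with loss of the fifth domain.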